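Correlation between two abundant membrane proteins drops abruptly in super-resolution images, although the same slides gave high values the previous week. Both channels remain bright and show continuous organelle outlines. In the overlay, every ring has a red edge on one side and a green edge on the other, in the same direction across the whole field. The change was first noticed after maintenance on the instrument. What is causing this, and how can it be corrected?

The two channels are almost certainly out of register, because maintenance shifted a beam or detection path, or reset the stored alignment correction. Biology would not displace every ring in the same direction, and even a 50 nm offset can sharply reduce the correlation between thin outlines.

To confirm it, image 100 nm multicolour beads with the same objective and settings. If they show the same offset, ask the facility to restore the calibration or realign the instrument. If they coincide, suspect drift between sequential frames, and switch channels line by line or let the stage settle.

Existing images can usually be rescued by applying the bead-derived correction and recalculating. Measure it before anyone realigns, and avoid registering the proteins to each other, which would inflate their correlation.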